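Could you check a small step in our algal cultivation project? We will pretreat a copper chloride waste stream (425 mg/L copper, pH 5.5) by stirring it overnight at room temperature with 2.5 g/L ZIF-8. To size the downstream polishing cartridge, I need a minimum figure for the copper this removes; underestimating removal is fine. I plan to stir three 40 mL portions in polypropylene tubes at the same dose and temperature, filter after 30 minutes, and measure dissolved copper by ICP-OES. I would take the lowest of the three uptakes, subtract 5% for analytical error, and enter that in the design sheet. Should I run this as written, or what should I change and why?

The dose is not the weakness. Complete removal would require 170 mg of copper per gram, or about 6.7 mM copper against 11 mM framework zinc, so substantial uptake is plausible. Losses to polypropylene should be negligible at this concentration, and ICP-OES on diluted, acidified filtrate is adequate. Some copper may precipitate as ZIF-8 raises the pH, but that counts as removal provided the process separates solids comparably.

The real assumption is that removal at 30 minutes cannot exceed removal the next morning. For a stable sorbent approaching equilibrium, that would be sound. ZIF-8, however, can react with this feed. Copper displaces zinc, mild acidity promotes hydrolysis, and there is enough copper here to disrupt more than half the metal sites. The solid present after a night of stirring may be quite different from the one that captured the copper initially.

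That transformation could go either way. Copper may end up in insoluble imidazolate or hydroxychloride phases, in which case removal holds or improves. But breakdown could also return early captured copper to the liquid, as soluble complexes or fines that pass the filter. Rising pH would limit this, yet nothing stated establishes where the pH or the copper finishes. An early reading therefore cannot be called a minimum.

Neither safety margin addresses this. The lowest of three tubes allows for scatter, and the 5% allows for analysis, but all three tubes would miss a late release together. The cartridge would then be undersized, which is the one error you cannot accept, and avoiding it costs no additional samples.

Change the contact time: stir the three portions for the full overnight period the process will use, then filter, measure, and enter the lowest uptake less 5%. Overnight copper release is an unproven risk, but I am confident that a 30-minute reading alone cannot establish your minimum.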